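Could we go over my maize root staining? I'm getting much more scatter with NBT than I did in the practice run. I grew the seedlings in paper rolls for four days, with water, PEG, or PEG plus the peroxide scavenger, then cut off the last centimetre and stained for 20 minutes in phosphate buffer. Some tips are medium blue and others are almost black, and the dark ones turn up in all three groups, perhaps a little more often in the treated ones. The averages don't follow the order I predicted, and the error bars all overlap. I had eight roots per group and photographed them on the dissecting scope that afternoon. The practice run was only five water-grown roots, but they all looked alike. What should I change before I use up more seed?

My best bet is handling damage or drying, with overstaining exaggerating it, since a larger batch waits longer. Also, NBT detects superoxide, so a peroxide scavenger needn't lighten it. Use DAB or Amplex Red for that prediction.

1. Stain intact roots straight from the roll, holding the kernel, and cut afterwards. Process small batches containing all three groups.
2. Try 5 to 10 minutes in fresh NBT in the dark, since black tips are saturated. Rinse and photograph immediately at fixed exposure.
3. Keep rolls equally wet, choose similar root lengths, and match the stain's PEG to the growth solution to avoid osmotic shock.

First compare five intact water-grown roots with five cut and left waiting. If only the latter blacken, it's handling. If both vary, check the rolls and shorten staining.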